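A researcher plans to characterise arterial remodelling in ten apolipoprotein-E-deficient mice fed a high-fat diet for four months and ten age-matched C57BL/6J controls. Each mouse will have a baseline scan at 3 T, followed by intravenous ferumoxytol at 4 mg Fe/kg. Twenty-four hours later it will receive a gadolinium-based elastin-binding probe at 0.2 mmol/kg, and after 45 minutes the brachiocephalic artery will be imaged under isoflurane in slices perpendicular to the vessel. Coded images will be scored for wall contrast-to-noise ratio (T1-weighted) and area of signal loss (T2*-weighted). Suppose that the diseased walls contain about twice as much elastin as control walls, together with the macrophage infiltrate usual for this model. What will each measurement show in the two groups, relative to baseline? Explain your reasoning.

Let's put the two agents side by side. A 25 g mouse receives about 1.8 µmol of iron and, a day later, 5 µmol of gadolinium. Ferumoxytol shortens T1 as well as T2*, so we should ask whether leftover iron could distort the elastin signal.

Its blood half-life in mice is roughly an hour to a few hours, much shorter than in people. Even at three hours, we get eight half-lives and less than 1% still circulating. Most goes to liver and spleen, while the small share in plaque is packed into macrophage lysosomes. Clustering there weakens its T1 effect but preserves the field disturbance that causes T2* loss. To erase a twofold elastin difference, it would have to cancel about half the enhancement across the wall. At this modest dose, with a short-echo T1 sequence, we would expect small focal dips at most.

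Could gadolinium spoil the T2* image in return? At likely wall concentrations, its susceptibility effect is small beside that of clustered iron. By 45 minutes, renal clearance has also removed much of the free probe, leaving the bound fraction visible.

We therefore expect T1-weighted contrast-to-noise ratio to rise above baseline in both groups, since normal arteries contain elastin too, but clearly more in the diseased walls. Their enhancement should be very roughly double, although wall thickness and partial-volume effects prevent exact proportionality. On T2*-weighted images, diseased walls should gain distinct areas of signal loss where macrophages lie, while controls should change little from baseline.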